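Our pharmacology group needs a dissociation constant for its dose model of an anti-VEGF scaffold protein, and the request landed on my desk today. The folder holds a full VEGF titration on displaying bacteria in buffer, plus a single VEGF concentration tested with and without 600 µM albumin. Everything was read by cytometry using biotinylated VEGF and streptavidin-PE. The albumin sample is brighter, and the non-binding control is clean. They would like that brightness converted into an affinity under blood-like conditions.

If I convert this brightness into occupancy, I may overstate affinity and lead them to predict too low a dose. Albumin at this level can increase staining for target binders generally. Because the effect requires bound target, the clean control tells me nothing about it.

First I need a VEGF binder from another scaffold, with no albumin affinity in either the protein or its tag. I will run it beside our candidate and the negatives at fixed VEGF, from zero to 600 µM albumin, with several high points. The effect is thinly documented and its cause is unknown, so I cannot borrow a correction factor.

I will compare background-subtracted signal per unit of display, scaled to each protein's zero-albumin value. A common rise over flat negatives supports only retained binding. If ours lags behind, albumin may actually be competing.

For the number they need, I will titrate VEGF with and without albumin and fit S = Smax × T/(T + Kd), where T is free VEGF. Each condition must have its own plateau, Smax, or extra brightness could masquerade as tighter binding. Until then, they get the buffer value, marked provisional.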